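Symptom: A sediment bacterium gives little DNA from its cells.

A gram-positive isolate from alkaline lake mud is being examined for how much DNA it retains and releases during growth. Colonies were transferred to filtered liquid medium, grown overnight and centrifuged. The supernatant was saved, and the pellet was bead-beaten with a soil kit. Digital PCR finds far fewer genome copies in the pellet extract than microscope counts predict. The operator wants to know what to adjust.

Environmental solids in a bead tube can cost more intracellular DNA than their attached cells supply, possibly by binding DNA or shielding cells. This matters when sediment itself is extracted, even at ordinary kit loads. Reports are mixed, so anyone extracting mud should compare whole-cell spike recovery with and without solids.

This isolate, however, grew in filtered liquid medium. No mud entered the tube, and a slow clearing spin would only risk discarding clumped cells. Continue bead-beating the entire pellet, and make the usual checks.

1. Run the extract neat and diluted tenfold. A higher dilution-corrected count suggests inhibition or an overloaded assay.
2. Try a longer beating time on replicate pellets, because gram-positive walls can resist lysis.
3. Confirm that the biomass is within the kit's capacity and that any required ethanol was added to the wash buffer.
4. Recalculate total copies as copies per µL of eluate × elution volume, and compare them with the cells in the volume harvested.

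Purify the saved supernatant without lysis to measure released DNA.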